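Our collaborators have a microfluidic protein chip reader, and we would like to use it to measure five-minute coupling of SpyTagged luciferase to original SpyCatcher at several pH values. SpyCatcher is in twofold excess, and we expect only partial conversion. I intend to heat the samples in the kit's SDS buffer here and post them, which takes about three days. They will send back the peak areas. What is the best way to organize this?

Heating in SDS and shipping is the usual approach, but it assumes that coupling has stopped for good. SpyCatcher may refold and keep reacting in transit, inflating your values. Send the proteins separately, and have your collaborators react, denature and immediately run them.

Evidence is sparse and comes from gels, so they can test whether posting is safe. They should run an incomplete reaction fresh and after three days under shipping conditions. Post reactions only if the values agree within replicate variation and separately denatured partners, stored together likewise, form negligible conjugate.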